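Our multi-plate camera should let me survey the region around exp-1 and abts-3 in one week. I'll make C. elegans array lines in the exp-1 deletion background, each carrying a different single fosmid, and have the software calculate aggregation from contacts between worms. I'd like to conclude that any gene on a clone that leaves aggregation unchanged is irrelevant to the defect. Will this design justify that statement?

It won't, because I could cross off exp-1 itself. WRM0620bF02 and WRM066cE09 rescue its social phenotype when combined across 70 kb, yet neither is effective separately. Automated scoring cannot change that.

I need their combination on the camera too, at 10 ng/µL apiece with Pelt-2::GFP at 4.5 ng/µL. Its success will reflect the entire mixture, including more DNA and additional genes, so any comparison with singles needs matching gene dose, total DNA and marker.

I'll add the pair, film at least three independent lines per mixture, and exclude no gene on a negative single clone.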